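An immunologist naturally assumes that a T cell which recognizes its target will make the cytokine TNFα. Against normal tissue, however, it may discharge its granules while making almost none, probably because sparse antigen triggers only the more easily provoked response. A self-reactive receptor can thus be judged tumour-specific.

An audiologist may similarly expect the cortex to react when a cochlear implant's steady pulses begin to waver. With slight wavering that reaction is usually absent, for reasons unknown, although brain activity locked to the rhythm shows that it is registered. Both investigators have made one dispensable response the test of the whole process.

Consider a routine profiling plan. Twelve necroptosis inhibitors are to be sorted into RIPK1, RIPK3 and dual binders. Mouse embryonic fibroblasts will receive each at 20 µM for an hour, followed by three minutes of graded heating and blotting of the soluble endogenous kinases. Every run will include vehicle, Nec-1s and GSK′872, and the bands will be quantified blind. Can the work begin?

The sorting treats a by-product of binding, greater heat stability inside a cell, as though it always appeared. When such a by-product is optional, the negative class fills with unrecognized positives. A missing shift is here the counterpart of missing cytokine or a quiet cortex, though the resemblance is only one of logic. Dual binders could be filed under RIPK1, and RIPK3 binders under neither kinase.

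The RIPK1 half is sound, since Nec-1s stabilizes that protein in mouse cells. The RIPK3 half lacks a usable control. GSK′872 binds the isolated kinase domain but, for reasons not established, produces no detectable cellular shift.

RIPK3 should be assigned from the outset with recombinant mouse protein. Run dye-based melts from 25 to 80 °C, with 30 µM GSK′872 as reference. Follow with a four-hour ADP-detection assay containing 10 nM RIPK3 and 10 µM ATP, defining full inhibition with 1 µM GSK′872. Accept negatives only from runs in which the reference responds.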